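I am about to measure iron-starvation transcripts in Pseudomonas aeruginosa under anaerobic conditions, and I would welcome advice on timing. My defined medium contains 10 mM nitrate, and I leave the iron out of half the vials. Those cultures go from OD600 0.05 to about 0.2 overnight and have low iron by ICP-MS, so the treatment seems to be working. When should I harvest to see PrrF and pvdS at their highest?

Timing is unlikely to rescue this design. On nitrate, cells denied iron barely divide and barely induce either transcript, so your density and ICP-MS readings do not establish a response. Withholding Fe(II) with the protein calprotectin should give you both growth and strong induction.

1. Put 5 µM Fe(II), your other trace metals, and 1 mM calcium in every vial. The protein needs calcium to bind tightly.
2. Give half the vials 10 µM calprotectin heterodimer and the rest matching buffer.
3. Inoculate oxygen-free glass vials at your usual density from a metal-replete starter, and collect RNA after about 8 hours at 37°C.
4. Look for continued growth with PrrF and pvdS up by tens of times, supported by feoB and phuR. Cellular iron may hardly drop.
5. Track znuA and mntH2, because other metals get bound too.

Not every laboratory sees this pattern. Try 0, 10, and 20 µM with your strain first, and keep the lowest dose that induces PrrF as viable counts rise.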